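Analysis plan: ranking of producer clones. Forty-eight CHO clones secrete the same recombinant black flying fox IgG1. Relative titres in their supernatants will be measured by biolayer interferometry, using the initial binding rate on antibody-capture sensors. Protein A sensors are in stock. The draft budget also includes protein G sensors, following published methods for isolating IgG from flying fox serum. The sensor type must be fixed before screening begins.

These clones secrete a single subclass, whereas the cited methods concern serum, which may contain several with different binding preferences. Capture chemistry will therefore follow the construct's subclass and its Fc contact residues at the CH2–CH3 junction. Recombinant black flying fox IgG1 purifies on both protein A and protein G, despite the serum preference for G, so we will start with protein A sensors. Because binding to resin does not establish sensor performance, we will first test a dilution series of purified construct in spent medium. Protein G sensors will be ordered only if that response is inadequate.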